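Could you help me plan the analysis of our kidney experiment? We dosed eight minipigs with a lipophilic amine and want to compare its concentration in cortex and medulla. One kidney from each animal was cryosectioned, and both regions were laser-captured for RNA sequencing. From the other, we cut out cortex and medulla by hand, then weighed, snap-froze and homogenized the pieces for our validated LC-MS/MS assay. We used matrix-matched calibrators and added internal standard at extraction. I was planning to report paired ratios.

Your paired ratios are appropriate. Extra work is needed when drug is measured in laser-captured material, where tissues can lose different fractions unnoticed by standards added at extraction. Those readings need anchoring to homogenates from the same animals. Your captured material went only to sequencing, and your drug values already come from homogenates, so there is no microdissection loss to correct.

Divide cortex by medulla for each pig. Average the log ratios, calculate a 95% t interval, and back-transform. Report that geometric mean and interval alongside the individual ratios.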